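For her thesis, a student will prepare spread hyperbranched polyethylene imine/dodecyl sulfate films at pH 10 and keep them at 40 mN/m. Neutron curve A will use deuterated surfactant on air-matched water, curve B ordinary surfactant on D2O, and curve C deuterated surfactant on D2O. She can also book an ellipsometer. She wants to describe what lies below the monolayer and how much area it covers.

Question 1. Why might one structure for all three curves mislead her?

In these films, A and B jointly fit roughly 40% coverage of polymer-wrapped surfactant patches, while C resolves none. A common structure would impose patches on C without its support.

Question 2. When should she give C its own coverage?

She should first compare shared coverage with freeing each curve in turn, allowing zero. If freeing C clearly helps, she retries sharing with other plausible polymer profiles and proton exchange fractions. Only if the misfit survives does she separate C's patch and underlying polymer fractions, keeping thicknesses and monolayer parameters common.

Question 3. Would a zero for C prove that deuteration removes the patches?

No, because C could also be overlooking them. She should measure repeat films of each composition by ellipsometry at 40 mN/m, subtract the bare liquids and average over time. A reproducible shift matching the fitted change supports a real difference. If signals match, or scatter as widely as the expected shift, she writes "no structures resolved" and claims no isotope effect.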